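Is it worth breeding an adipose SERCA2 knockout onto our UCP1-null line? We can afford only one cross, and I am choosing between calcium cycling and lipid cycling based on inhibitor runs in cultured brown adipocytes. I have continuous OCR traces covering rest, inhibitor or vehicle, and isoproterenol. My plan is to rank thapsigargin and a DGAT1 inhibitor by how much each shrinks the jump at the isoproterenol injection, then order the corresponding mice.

Rank the targets using the rise from the untreated baseline before you order anything. Thapsigargin can elevate resting OCR and leave the peak where it was, which shrinks the jump and could send you into a year of breeding for the wrong gene. For each compound, inspect OCR before drug, after drug and at the peak. Then calculate 1 − (treated rise / vehicle rise), taking each rise as mean peak minus mean pre-drug OCR. Favor SERCA2 only if that rise falls in healthy cells, and confirm by knockdown first.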